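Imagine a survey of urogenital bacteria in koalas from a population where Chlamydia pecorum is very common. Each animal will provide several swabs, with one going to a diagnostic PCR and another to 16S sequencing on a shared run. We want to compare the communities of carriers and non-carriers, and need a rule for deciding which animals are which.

High prevalence weakens a negative result. For prevalence p, clinical sensitivity s and perfect specificity, the fraction of negatives that are carriers is

p(1 − s) / [p(1 − s) + (1 − p)],

which rises with p. Here s includes the success of swabbing as well as the detection limit.

A negative animal's chlamydial read count is R = T + X + C, where T comes from the animal, X from other libraries and C from contamination. Deleting the reads assumes T = 0. That assumption can fail for C. trachomatis in high-risk young women tested by Aptima Combo 2 and V4 sequencing, on the evidence of a few confirmed cases. For koalas, therefore, take R > 0 as a lead.

To isolate T, remove X by testing a separate swab with qPCR, in triplicate and ideally for a non-16S target. Check C with extraction blanks. If T is real, expect repeatable amplification and clean blanks.

Classify animals showing that pattern as carriers, together with all diagnostic positives, and retain unconfirmed animals as flagged non-carriers.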